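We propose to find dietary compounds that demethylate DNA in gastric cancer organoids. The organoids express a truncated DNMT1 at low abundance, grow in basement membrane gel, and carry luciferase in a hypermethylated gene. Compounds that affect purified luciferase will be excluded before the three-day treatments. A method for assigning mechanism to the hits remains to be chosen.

Review: Direct interference with luciferase is the usual objection, and your exclusion step addresses it. My concern is using one mutation to stand for one defect, since a damaged protein may drop several duties. Deleting yeast FLO11 makes colonies smooth, but alters far more genes than smoothness explains, possibly through feedback. Your truncation may similarly impair repressor recruitment, so that chromatin effects get reported as demethylation.

In colorectal DNMT1 hypomorphs, methylation persists but silencing is fragile, probably through lost scaffolding. EZH2, EED or class I HDAC inhibitors alone induce roughly tenfold or more without demethylation, well above parental or UHRF1-hypomorphic responses. Your organoids may differ, so titrate around 1 µM tazemetostat and 300 nM mocetinostat, separately, for 72 hours in mutant and parental cultures. Assign demethylation only by bisulfite sequencing of the promoter.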